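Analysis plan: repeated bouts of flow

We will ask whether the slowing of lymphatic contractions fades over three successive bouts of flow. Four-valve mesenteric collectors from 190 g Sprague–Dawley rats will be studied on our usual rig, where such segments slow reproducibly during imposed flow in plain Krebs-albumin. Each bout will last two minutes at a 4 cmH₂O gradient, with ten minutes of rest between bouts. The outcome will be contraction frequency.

A hasty comparison of raw frequencies could mistake baseline drift for a fading response. Each bout will therefore be expressed relative to the two minutes without flow immediately before it.

Segment length would be a concern on a rig where long pieces fail to respond, as is usual for rat mesenteric segments with three or four valves on 100 µm pipettes at gradients up to 4 cmH₂O. Ours already slow reproducibly without supplements, so neither shorter segments nor luminal L-arginine is needed.

Mean pressure will stay at 3 cmH₂O, with inlet/outlet settings of 3/3 at rest and 5/1 during flow. Vessels must regain at least 75% of baseline amplitude after each bout, and exclusions will be reported. Fractional slowing will be calculated as one minus the ratio of flow frequency to resting frequency. We will subtract the third bout's value from the first, average within each rat, and report the mean difference with its 95% confidence interval. The study will proceed with the existing four-valve preparation.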